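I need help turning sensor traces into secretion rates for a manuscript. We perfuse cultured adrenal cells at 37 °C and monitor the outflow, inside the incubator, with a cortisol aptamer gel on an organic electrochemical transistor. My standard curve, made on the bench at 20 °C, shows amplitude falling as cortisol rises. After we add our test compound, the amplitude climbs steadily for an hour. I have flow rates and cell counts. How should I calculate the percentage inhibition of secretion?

First establish what a rising amplitude means at 37 °C, because your compound could be stimulating secretion. An aptamer can keep binding cortisol while its electrical response passes through zero and changes sign on warming, apparently because it refolds differently and so alters capacitance differently. A new baseline alone would not repair that.

Recalibrate in perfusion medium at 37 °C, adding 20, 25, 30 and 35 °C to locate any crossover. Use three gels or more and nonspecific DNA controls, with steady blanks and 15 minutes at each ascending standard. Calculate R as amplitude minus the same-temperature blank, with its sign. Check the compound alone too.

If the 37 °C response is strong, fit R = Rmax·c/(KD + c), allowing either sign for Rmax. Convert your traces with c = KD·R/(Rmax − R), multiply by flow and divide by cell number. Only then compare treated and vehicle rates. If 37 °C lies near a null, repeat with the sensor thermostatted elsewhere.

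Not every aptamer reverses, and evidence is sparse, so verify a few outflow samples by immunoassay.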